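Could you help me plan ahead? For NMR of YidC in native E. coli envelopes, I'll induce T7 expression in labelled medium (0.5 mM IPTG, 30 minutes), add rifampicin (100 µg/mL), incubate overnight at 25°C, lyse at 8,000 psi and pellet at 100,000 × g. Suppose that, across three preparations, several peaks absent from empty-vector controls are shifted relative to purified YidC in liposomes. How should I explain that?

I start from what a chemical shift reports, which is the local conformation and surroundings of a nucleus. Peaks that recur in three preparations and are missing from identically treated empty-vector controls very probably belong to YidC, especially as rifampicin stops host transcription while T7 polymerase continues, directing protein labelling towards the target.

I do wonder whether a night in rifampicin, with a membrane protein accumulating, could leave envelopes that are no longer representative. To explain the shifts, that would have to change YidC's immediate surroundings substantially, and altered cell shape alone would not do it. Rifampicin does not attack membranes, and the lipids, cell wall and most envelope proteins were made before it was added and are fairly stable. Some drift in lipid composition and partner ratios is plausible, but it should be small beside the difference between a crowded bacterial envelope and detergent-purified protein rebuilt into liposomes.

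I also consider aggregated YidC, which would pellet along with the envelopes. If it dominated, I would expect widespread broadening and loss of the familiar helical pattern. Several displaced peaks in an otherwise matching spectrum fit folded protein much better, and expression at 25°C favours that. The usual low-speed clearing spin would remove most inclusion bodies anyway.

So, with temperature, pH and referencing matched, I would explain the shifts as local differences in YidC's conformation or contacts between the native envelope and the reconstituted bilayer, with the overall fold preserved if the remaining peaks agree. Lipid composition, crowding and neighbouring proteins are all reasonable contributors. I would map any assigned shifts onto the structure and describe the sample as native envelopes containing overexpressed YidC, without naming a particular partner, since most copies will outnumber the available Sec complexes. The preparation can go ahead as planned.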